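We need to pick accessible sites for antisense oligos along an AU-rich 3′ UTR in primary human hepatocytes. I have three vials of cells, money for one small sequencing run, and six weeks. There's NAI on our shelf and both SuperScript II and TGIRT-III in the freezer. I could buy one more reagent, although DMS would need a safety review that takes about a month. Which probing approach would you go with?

I'd use targeted SHAPE-MaP in intact hepatocytes with your NAI and SuperScript II. That combination reports well on A and U, whereas standard DMS probing misses the Us and its review would eat most of your time. SuperScript II in manganese is the established readout, and amplicons keep the run small. I'd skip TGIRT-III here, because with NAI it may give weak signal at A, making open A-rich sites look paired.

Spend the first two weeks testing primers and conditions on a liver cell line that expresses the target. Design overlapping amplicons of 250 to 300 nt, since primer sites give no data, and check which polyadenylation site hepatocytes use. NAI hydrolyzes with moisture, so test your stock by primer extension on an abundant RNA before thawing anything.

Use two vials as replicates and keep the third in reserve. Let the cells recover, then split each batch between 100 mM NAI and matched DMSO for about 15 minutes at 37 °C. Quench with DTT, extract, and treat with DNase. Reverse transcribe with 6 mM manganese chloride for three hours at 42 °C. Aim for at least 5,000 reads per position, with plenty of cDNA going into the PCR, and submit by week four.

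Choose 16 to 20 nt windows that are reactive in both replicates and have low predicted pairing probability. Favor those with some G and C, because very AU-rich oligos bind weakly and are often not unique. Screen for off-target matches, then order 10 to 15, since accessibility only partly predicts activity.

If your NAI tests weak, spend the purchase on 2A3, which generally gives better signal in cells with the same readout. If the transcript is too scarce, probe an in vitro transcript of the UTR, accepting that you'll miss bound proteins. Otherwise, I'd buy RNase H and check the shortlisted sites by cleavage with cheap DNA oligos.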